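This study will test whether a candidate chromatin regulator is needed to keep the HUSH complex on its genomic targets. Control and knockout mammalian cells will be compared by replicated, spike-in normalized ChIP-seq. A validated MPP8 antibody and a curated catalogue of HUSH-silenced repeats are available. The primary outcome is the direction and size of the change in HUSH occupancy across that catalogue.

A quick MPP8 comparison could report HUSH gain where there is loss. MPP8 has a separate association with TRIM28 complexes, especially on LTR elements, including catalogued HUSH targets. We will therefore immunoprecipitate the HUSH-specific subunit TASOR alongside MPP8 in every condition. Targets will be stratified by TRIM28 co-occupancy, with LINE-1 and LTR elements kept separate, and log2(knockout/control) will be calculated per subunit and stratum. TASOR will determine the primary outcome. Any MPP8 increase accompanying a TASOR decrease will be reported as HUSH-independent binding at sites losing the complex.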